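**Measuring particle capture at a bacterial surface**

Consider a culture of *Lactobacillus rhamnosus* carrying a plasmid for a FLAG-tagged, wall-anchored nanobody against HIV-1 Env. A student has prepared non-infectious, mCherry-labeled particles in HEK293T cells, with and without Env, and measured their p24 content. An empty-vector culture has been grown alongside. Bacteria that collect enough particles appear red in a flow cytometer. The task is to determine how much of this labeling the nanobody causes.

A blank is useful only if it reproduces the sample's nonspecific binding. Env-deleted particles can fail this requirement by adhering to ordinary lactobacilli several times more than Env-bearing particles do. The likely cause is recognition of producer-cell glycoproteins by bacterial lectins, an interaction that albumin does not block. Subtracting this blank underestimates capture.

The remedy is competition with a soluble sugar. Prepare the binding buffer from PBS, 2% BSA, and **50 mM methyl-α-D-mannopyranoside (9.7 mg/mL)**, and use it for controls as well as samples. A roughly four- to sixfold drop in Env-deleted binding can be expected, with little effect on nanobody capture.

Normalize the particle stocks to p24. Dispense 3 × 10⁷ washed bacteria per tube to cover all four strain and particle combinations, adding a parallel sugar-free series at first. Titrate concentrated particles from 2.5 to 20 µL without changing the final volume, and select the amount that best resolves capture from both backgrounds.

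Allow binding for 4–5 hours at 4°C. Wash, fix in 4% formaldehyde, and determine the red percentage. The incubation is serviceable rather than optimized, and two 1 mL washes with cold binding buffer are a plausible but unvalidated default.

Successful competition leaves Env-deleted labeling low and comparable between strains. If it stays high, vary the sugar concentration. Present all four measurements, then calculate from the Env-bearing tubes:

Nanobody-dependent capture = % positive display cells − % positive empty-vector cells.

The second term remains essential and may increase with sugar. Interpret the difference alongside a separate FLAG stain, because well over half the cells may lack displayed nanobody despite selection.

The method rests on sparse evidence, and lectin involvement has not been demonstrated directly. The sugar-free series checks its usefulness locally, and other strains may require other competitors. Sugar should be omitted when the binder recognizes mannose or when natural adhesion is to be counted.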